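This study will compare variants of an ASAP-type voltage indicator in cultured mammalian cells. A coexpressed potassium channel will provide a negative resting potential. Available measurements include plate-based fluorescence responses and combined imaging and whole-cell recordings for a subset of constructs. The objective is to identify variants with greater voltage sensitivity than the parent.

Ranking will begin only after the channel is qualified. Kir2.1 will be avoided because it reduces responses independently of conduction and shifts midpoints positive. Its effect varies with expression and sensor mutation, so normalization to the parent leaves a bias. Kir2.2 will be evaluated first, with DNA titrated to resting potential. The parent and several variants will be clamped from −120 to +80 mV, with and without channel. Using the fractional fluorescence change ΔF across that range, we will calculate loss = 1 − ΔF(with channel)/ΔF(alone). Acceptance requires small losses, small midpoint shifts and preserved rankings.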